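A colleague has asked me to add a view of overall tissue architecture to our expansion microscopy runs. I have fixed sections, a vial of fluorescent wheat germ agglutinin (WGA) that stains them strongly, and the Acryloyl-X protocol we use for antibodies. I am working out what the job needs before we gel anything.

What stands out is a lysine-poor lectin paired with an amine-reactive anchor. Much of the WGA may never attach, so strong staining and our antibodies' retention promise little after expansion.

I will start with biotinylated WGA, wash, and bind acrylamide-modified streptavidin to it, keeping free biotin away. That streptavidin polymerizes into the gel and holds the pattern. After anchoring, gelation, digestion and protease washout, I will reveal it with biotin-coupled dye, wash and expand.

Since reports elsewhere are mixed, I will verify the benefit against expanded direct-label and lectin-free sections.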